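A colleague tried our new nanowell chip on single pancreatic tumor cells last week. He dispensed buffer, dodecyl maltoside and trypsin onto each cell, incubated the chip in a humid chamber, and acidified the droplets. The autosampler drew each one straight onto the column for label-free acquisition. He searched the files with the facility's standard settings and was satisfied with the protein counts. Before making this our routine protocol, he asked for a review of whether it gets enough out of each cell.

Nothing in these droplets reduces cysteine. On a chip, just as in a plate, peptides left in disulfides or oxidized will go unidentified, even though the totals look respectable.

He should add fresh dithiothreitol (DTT) to the digestion mix, starting near 1 mM, and continue to skip alkylation. DTT keeps the thiols reduced during digestion, and prompt acidification to about pH 2 suppresses reoxidation. Because the droplets go directly to the column, no further dispensing is needed. He should keep them cold and turn off fixed carbamidomethylation in the facility's settings, or the recovered peptides will stay hidden. Adding Lys-C alongside trypsin should also reduce missed cleavages.

The benefit has been inconsistent between laboratories, so approval should wait for a check on this chip. He can give size-matched cells 0, 0.5, 1 or 2 mM DTT, inject them in random order, and search without match-between-runs or multi-cell references. We should adopt the lowest dose at which cysteine precursors level off without harming total identifications or cleavage.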